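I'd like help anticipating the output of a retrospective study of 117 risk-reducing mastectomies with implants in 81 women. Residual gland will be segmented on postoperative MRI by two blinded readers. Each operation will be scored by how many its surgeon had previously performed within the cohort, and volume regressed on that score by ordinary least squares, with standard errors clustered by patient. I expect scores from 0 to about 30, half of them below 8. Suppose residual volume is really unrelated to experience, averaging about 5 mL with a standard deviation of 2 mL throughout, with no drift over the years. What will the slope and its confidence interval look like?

I'll start with the gland left behind. It loses part of its blood supply during surgery, swells, is compressed over an implant, and then settles over months while still responding to hormones. By the time of the MRI, its apparent volume may depend on how long it has waited. To create a slope, though, that wait would have to track the surgeon's score and shift volume by roughly 1.5 mL across the range before it stood out from noise. With a mean of 5 mL throughout and no drift over the years, I have no such trend here, and healing differences are simply part of the 2 mL scatter.

Two breasts in the same woman also share anatomy, hormones and usually a surgeon, so they carry less information than two independent operations. With 117 operations in 81 women, there are 36 pairs. A within-woman correlation of 0.5 would widen the interval by roughly 15%, and even perfect correlation by only about 27%. Clustering by patient accounts for this, and 81 clusters is adequate. The sparse high scores have extra leverage, but with constant variance and no underlying relationship, they will not bias the slope.

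For the width, I need the spread of scores. A range of 0 to 30 with half below 8 suggests a standard deviation of roughly 8. The independent-observation standard error is then 2 divided by (8 × √117), or about 0.023 mL per prior operation, rising to roughly 0.026 with pairing.

I therefore expect an essentially flat line with an intercept near 5 mL. The slope will be close to zero, usually within ±0.05 mL per prior operation, and its 95% confidence interval will extend roughly 0.05 either side of the estimate, or 0.5 mL per ten operations. A typical result might be +0.01, with an interval of −0.04 to +0.06, and about 95% of such intervals would include zero.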